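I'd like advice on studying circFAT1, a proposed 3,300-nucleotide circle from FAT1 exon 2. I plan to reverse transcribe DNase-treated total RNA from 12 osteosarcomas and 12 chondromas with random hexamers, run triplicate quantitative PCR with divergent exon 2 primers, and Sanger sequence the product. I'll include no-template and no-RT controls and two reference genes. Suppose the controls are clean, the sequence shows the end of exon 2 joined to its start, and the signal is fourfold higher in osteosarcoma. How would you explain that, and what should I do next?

The signal begins at the FAT1 locus, where a tandem duplication could yield linear RNA with the same junction and pass the no-RT control. Osteosarcomas are heavily rearranged, but this would have to recur across tumours to explain a consistent increase. At splicing, exon 2 can enter ordinary mRNA, circularise, or join another transcript. Trans-splicing is generally rare, whereas a long second exon is a typical back-splicing substrate.

Extraction may nick circles, but random hexamers still copy their junctions. Reverse transcriptase can switch templates, although it is unlikely to do so precisely at the splice sites. PCR then retains only the junction, leaving behind information about length and circularity.

The likeliest explanation is therefore a real circle, about fourfold more abundant in the osteosarcoma tissue, possibly just because FAT1 transcription is higher. Next, linear FAT1 should be measured in the same samples, and circularity confirmed by comparing RNase R and mock treatments with linear and circular controls. Digestion should be titrated, since a circle this long is easily nicked and partly lost. A junction-probed northern blot would check its size, and genomic copy-number testing is worthwhile if a few tumours drive the increase.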